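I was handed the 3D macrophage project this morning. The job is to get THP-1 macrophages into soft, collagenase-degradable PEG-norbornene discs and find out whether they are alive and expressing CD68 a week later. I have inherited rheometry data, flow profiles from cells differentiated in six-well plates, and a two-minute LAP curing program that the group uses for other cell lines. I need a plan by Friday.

Ordinarily I would differentiate, detach, and embed, but that risks discs full of dead macrophages. A cure that is gentle on monocytes can be harsh on differentiated cells, possibly because of radicals, so our trusted program guarantees nothing.

I will therefore cast the cells straight from suspension, untreated. The finished discs will get 200 nM PMA for 72 hours, followed by two washes and PMA-free medium.

Since other groups' results conflict, I will also cast a few discs the ordinary way and compare live/dead stacks on days 1, 3, and 7.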